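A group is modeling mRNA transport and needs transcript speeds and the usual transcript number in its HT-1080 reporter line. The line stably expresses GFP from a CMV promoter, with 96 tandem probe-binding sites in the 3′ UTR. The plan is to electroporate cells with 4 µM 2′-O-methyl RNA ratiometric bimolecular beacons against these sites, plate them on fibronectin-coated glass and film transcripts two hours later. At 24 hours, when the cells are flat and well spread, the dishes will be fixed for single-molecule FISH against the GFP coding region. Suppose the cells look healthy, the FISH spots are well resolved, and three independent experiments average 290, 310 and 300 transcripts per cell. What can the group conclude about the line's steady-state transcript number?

The three experiments average 300 transcripts per cell and agree closely. The cells look healthy and the spots are well resolved, so the tempting conclusion is that the line normally carries about 300 reporter transcripts.

The counting itself seems sound. Flat cells and separated spots make serious undercounting from overlap unlikely. The FISH probes recognize the GFP coding region, so beacons in the 3′ UTR should not compete with them. Variation between cells matters for a model, but it does not undermine a reproducible mean.

If the normal number nevertheless proved quite different, the likeliest reason would be that every counted cell had been electroporated with beacons against this very transcript a day earlier. Each message can bind up to 96 oligonucleotides, and their 2′-O-methyl chemistry makes them resistant to degradation and their duplexes stable. They should not trigger RNase H cleavage, but coating a long stretch of the 3′ UTR could obstruct decay machinery or change the proteins bound there. Slower decay would let transcripts accumulate. Electroporation and replating could also change the output of the stress-responsive CMV promoter.

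This concern is hard to dismiss, because the experiment is designed to load the transcripts heavily, and 24 hours is long enough for altered turnover to shift abundance substantially. Healthy morphology would not reveal a change in one dispensable reporter RNA. Agreement among replicates would not reveal it either, since all three received the same treatment. Beacons may have been partly cleared by then, but the RNA pool need not have recovered. The movies at two hours are less exposed to cumulative changes in abundance, and the later count cannot be assumed to describe those cells.

The group can conclude that cells contain about 300 transcripts 24 hours after beacon delivery, but it has not yet measured the line's usual steady state. It should run the same FISH on cells that were never electroporated, plated in parallel on fibronectin, and use that count in the model. I am confident this measurement is needed. I suspect 300 is an overestimate, although the direction and size of any shift remain uncertain.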